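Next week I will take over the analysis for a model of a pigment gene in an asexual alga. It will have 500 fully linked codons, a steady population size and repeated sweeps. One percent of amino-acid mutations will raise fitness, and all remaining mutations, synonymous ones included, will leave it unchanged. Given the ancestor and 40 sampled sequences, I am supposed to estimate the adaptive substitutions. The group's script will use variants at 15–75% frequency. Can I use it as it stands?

No mutation in this model lowers fitness, and that matters more than the linkage or the sweeps.

Those two features do remind me of a known failure. When simulated, fully linked genes also contain many weakly harmful mutations, sweeps push some of them to fixation. A McDonald–Kreitman estimate limited to 15–75% then books them as adaptations, and I would respond by including every unfixed variant at or above 15%.

Here the mutations that travel with a sweep are either beneficial, in which case I want them counted, or neutral, in which case the synonymous comparison accounts for them. There are no harmful passengers to miscount. In simulations with few weakly harmful mutations, the narrower window is also the less biased one.

With 40 sequences, I need variants whose derived allele appears 6 to 30 times. I will calculate R as amino-acid variants divided by (synonymous variants + 1), subtract R times the synonymous substitutions from the amino-acid substitutions, and resample whole sequences for an interval. I will use the group's script unchanged.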